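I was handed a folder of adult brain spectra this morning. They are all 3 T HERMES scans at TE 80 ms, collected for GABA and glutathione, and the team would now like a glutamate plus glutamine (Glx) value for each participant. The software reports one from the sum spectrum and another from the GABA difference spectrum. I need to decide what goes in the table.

My instinct says sum, since it keeps every transient without subtraction. But the difference keeps them all too, and in adults sum Glx usually has the larger between-person SD/mean and can follow linewidth. I'll prespecify the difference, keep the sum as a sensitivity check and label both exploratory. Neither reliably orders people as short-TE PRESS would, and rescaling can't reorder anyone, so firm conclusions need PRESS. Labs disagree about this, so before unblinding I'll calculate both measures' SD/mean and linewidth correlations for each region and scanner.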